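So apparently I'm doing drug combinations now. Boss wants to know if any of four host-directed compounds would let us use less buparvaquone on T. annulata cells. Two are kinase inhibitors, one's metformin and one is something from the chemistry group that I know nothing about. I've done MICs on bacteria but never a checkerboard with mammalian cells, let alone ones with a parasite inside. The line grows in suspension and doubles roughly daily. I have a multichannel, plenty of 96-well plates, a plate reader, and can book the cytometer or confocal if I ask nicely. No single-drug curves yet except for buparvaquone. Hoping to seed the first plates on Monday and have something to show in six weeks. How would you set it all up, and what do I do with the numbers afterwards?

Get single-drug curves first, then run a 72-hour checkerboard for each compound, reading both parasite counts and resazurin. It's much like your MIC work, except that you measure percentage inhibition. Book the confocal now, because a host-directed compound can deplete the parasite while the cells grow normally, so resazurin alone could miss a useful partner.

On Monday, seed about 5,000 cells per well in a final 100 µL. Try eight threefold dilutions from 10 µM for the kinase inhibitors and 30 µM for the unknown, after asking the chemists about solubility. Metformin needs millimolar doses, so start at 20 mM from an aqueous stock. Keep DMSO constant, ideally at 0.2% or less, and add resazurin for the last three to four hours. Include a cell titration to check that controls don't saturate, and repeat in week two.

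For all four compounds, buparvaquone and vehicle, spin down matching wells, fix, stain with DAPI and count parasite nuclei in at least 50 cells per condition. Parasite reduction is 1 − (treated nuclei per cell / vehicle nuclei per cell).

In weeks three to five, run three independent checkerboard experiments on duplicate plates. Fill the outer wells with PBS and cross seven buparvaquone doses plus zero with five partner doses plus zero, in twofold steps around each parasite IC50. That leaves twelve inner wells for vehicle and blanks. For inactive partners, work down from the highest soluble, plausible dose. Add 25 µL of each drug at 4x, then 50 µL of cells, remixing the reservoir often because they settle. If confocal time is tight, image the buparvaquone series alone and at two doses of each partner.

Subtract resazurin blanks, normalise both readouts to vehicle, and fit a buparvaquone curve at each partner dose. Your boss's answer is how much less buparvaquone reaches the same parasite reduction, say 50%. A reproducible three- to fourfold saving is worth pursuing. Then put the matrices into SynergyFinder for Bliss scores, where above 10 suggests synergy. Your familiar FIC index also works, using IC50s, if both drugs reach one. Even an additive partner can spare buparvaquone.

Use week six to test the best pair on uninfected bovine cells, such as BL20 or stimulated PBMCs, since resazurin can't separate parasite killing from host toxicity. Check metformin against cytometer counts in week one, because it alters metabolism and can distort resazurin. If they disagree, use cytometer counts as that checkerboard's host readout.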